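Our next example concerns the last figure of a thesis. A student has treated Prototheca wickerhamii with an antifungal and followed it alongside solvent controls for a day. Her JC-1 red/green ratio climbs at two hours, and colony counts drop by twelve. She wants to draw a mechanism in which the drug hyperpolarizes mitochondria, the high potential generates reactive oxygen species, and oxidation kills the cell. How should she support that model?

Most of us would reach for an oxidation assay to fill in the middle arrow. Yet oxidation can accompany either a rise or a fall in potential, so it would leave her first claim untested. That claim is the weak point. In *P. wickerhamii*, even the depolarizing agent CCCP can increase the JC-1 ratio. The evidence is limited, and we know neither the cause nor the usual size, so her own controls must settle the reading.

First, she repeats the two-hour exposure with solvent, drug and ideally several concentrations of CCCP, keeping staining identical. Drug-treated cells without dye supply background.

Second, she subtracts background and computes R = red/green, followed by F = R(treated)/R(solvent) for each replicate. She also checks which channel moved.

Third, and above all, she judges CCCP before the drug. An F well below 1 lets her keep hyperpolarization as a working interpretation. An F around 1 or higher removes that word from the diagram, as does having no control. She cannot substitute "depolarization," because the fluorescence may have nothing to do with potential.

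Fourth, she measures oxidation with DCFH-DA and membrane integrity with propidium iodide, using separate aliquots at the matching dose and time. Increased oxidation makes a mitochondrial role more credible, but permeabilized cells might simply stain differently.

Fifth, if she can, she examines the mitochondria by electron microscopy, which may show injury even where the ratio is unchanged.

Sixth, before drawing an upward or downward arrow, she confirms it with another potential-sensitive probe whose uncoupler control works.

Should CCCP raise her ratio and no other probe settle the matter, the first box reads "possible mitochondrial perturbation." The legend gives the fold change and explains that, because CCCP also increased the ratio, neither a change in potential nor its direction is established.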